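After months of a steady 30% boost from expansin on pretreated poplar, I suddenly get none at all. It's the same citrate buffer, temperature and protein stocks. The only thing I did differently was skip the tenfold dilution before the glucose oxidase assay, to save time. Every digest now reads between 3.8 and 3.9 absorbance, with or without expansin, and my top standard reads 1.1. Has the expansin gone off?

There is no reason to think so. Skipping the dilution has saturated your assay: 3.8 to 3.9 is far above your top standard and around the limit of most readers, so a 30% difference would be invisible.

You can probably rescue the experiment from the remaining digests:

1. Spin them down and dilute the supernatants tenfold as before. Prepare a twentyfold dilution too, in case any still read high.
2. Repeat the glucose oxidase assay with fresh standards and your usual blanks, using only readings within the standard curve.
3. Check that both dilutions give the same glucose concentration after correction, within about 10%, and then calculate the boost.

Don't dilute the wells that have already developed, or extrapolate from them, because the colour reaction itself may have run short of reagent or oxygen. Digests that were promptly frozen or heat-stopped should be fine. If they sat with active enzyme, repeat the digestion, since continued hydrolysis can narrow the gap.

I would expect the boost to reappear. Only if it is still missing with readings in range is it worth comparing a fresh expansin aliquot. To save time in future, prefill a plate with 180 µL of water per well and transfer 20 µL of each digest with a multichannel pipette.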